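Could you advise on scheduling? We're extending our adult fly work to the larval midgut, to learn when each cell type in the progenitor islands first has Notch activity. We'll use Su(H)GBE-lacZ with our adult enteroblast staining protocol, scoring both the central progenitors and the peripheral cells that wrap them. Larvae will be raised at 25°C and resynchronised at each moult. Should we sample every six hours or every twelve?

Most people would worry about larvae drifting out of step, but resynchronising takes care of that.

I'd look instead at your borrowing a test from a strong responder to time the start of a response elsewhere. Activity stays invisible until it passes the test's threshold, and may never pass it. In yeast, for example, a blot that plainly shows phosphorylation of normal Chk1 protein can miss it in a weakly modified mutant. Your central progenitors might similarly be scored as late or never active, at either interval.

In adults, Su(H)GBE-lacZ misses the low Notch activity of stem cells, while E(spl)mβ-lacZ shows both that and the far stronger enteroblast signal. Larvae need their own validation, so first compare both lines with reporter-free animals at an early and a late stage. Include progenitor Notch RNAi, which should abolish any real weak signal, as it does in adults. If mβ passes, use it for both cell types. Start at twelve hours, then sample more closely around any onset.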